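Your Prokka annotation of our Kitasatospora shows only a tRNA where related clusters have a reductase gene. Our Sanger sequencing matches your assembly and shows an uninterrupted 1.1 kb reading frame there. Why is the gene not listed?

Most likely Prokka discarded the gene because of that tRNA. By default it drops any predicted coding sequence that overlaps an RNA feature, even on the opposite strand, and its tRNA finder, Aragorn, sometimes makes false calls in GC-rich DNA. Given your Sanger result and the related clusters, the reductase is probably real and the tRNA spurious.

I would confirm and correct it in this order:

1. Search the Prokka log for "Excluding CDS which overlaps existing RNA" at those coordinates, which would confirm the cause.
2. Run BLASTP on the translated reading frame. Full-length matches to the related reductases support the gene and help place its start codon, which may be GTG or TTG.
3. Check the region with tRNAscan-SE in bacterial mode. If it finds nothing convincing, remove the tRNA.
4. Add the CDS by hand, which preserves your existing locus tags. Alternatively, rerun Prokka with --cdsrnaolap to allow such overlaps, although this will renumber later genes.

If the log shows no exclusion there, the gene caller probably missed it, and adding it manually or reannotating with Bakta or PGAP is the fallback.

Check any other exclusions in the log too, since more genes may have been lost this way, and rerun antiSMASH on the corrected file so that the cluster includes the reductase. For comparing gene content between clusters, you can instead give it each unannotated FASTA with --genefinding-tool prodigal. It only calls genes on records that have none, so an uncorrected annotation would pass on its omissions.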